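Two-colour imaging is meant to follow two cellular signals at once, by lighting a green and a red indicator in turn. However, violet light escaping from the red channel's LED can excite the green indicator. If the emission filter passes both colours, the "red" brightness is too large, and fractional changes in it look too small.

Leaf fluorescence at liquid-nitrogen temperature is used to estimate energy transfer from photosystem II to photosystem I. But photosystem II also shines directly into the band assigned to its partner. Unless that share is estimated and removed, it is counted as energy transferred.

Both calculations go wrong because a channel holds light from an unacknowledged source.

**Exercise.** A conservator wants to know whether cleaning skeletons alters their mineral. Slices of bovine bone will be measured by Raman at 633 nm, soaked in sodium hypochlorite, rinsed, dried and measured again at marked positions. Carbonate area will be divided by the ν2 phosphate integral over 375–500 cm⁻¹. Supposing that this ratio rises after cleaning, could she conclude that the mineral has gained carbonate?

**Solution.** The ratio relies on a channel that two constituents may share, and the treatment removes one of them. Losing a hidden contributor looks just like a change in the target.

Organic matrix here matches the green indicator and photosystem II. Before cleaning, it enlarges the denominator. Hypochlorite strips it out, so the phosphate integral shrinks, pushing the ratio upward even if the crystals are untouched. A rise alone would not establish carbonate gain.

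Specifically, the matrix adds a shoulder near 393 cm⁻¹, across about 380–410. No extra excitation filter will help, since the same laser produces both signals, and anchoring a baseline on the shoulder would discard phosphate. She should fit the untreated spectra over 375–500 cm⁻¹ with an organic Gaussian held within 388–397 and four phosphate Gaussians started near 420, 430, 450 and 460. Fully deproteinised slices should need only the four. After checking the residuals at 380–410 cm⁻¹, she should recalculate both ratios from the summed phosphate areas alone.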